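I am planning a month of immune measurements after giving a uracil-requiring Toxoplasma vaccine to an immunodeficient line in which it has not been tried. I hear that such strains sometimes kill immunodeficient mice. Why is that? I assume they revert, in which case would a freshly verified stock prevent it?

They can kill with their auxotrophy intact, so fresh stock won't prevent it. In C57BL/6-background Rag1−/− mice, 10^6 intraperitoneal OMP tachyzoites multiply and prove fatal in two to three weeks while still requiring uracil. Uncleared parasites probably live on the host's uracil, though that explanation is unproven.

Start with roughly four mice of your line and four wild-type controls at your intended dose, observed for the whole month under humane endpoints. Proceed if they remain healthy. If any sicken, count, wash and reculture their peritoneal parasites. Replace the stock if these grow without uracil, and otherwise pilot a different strain or dose.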